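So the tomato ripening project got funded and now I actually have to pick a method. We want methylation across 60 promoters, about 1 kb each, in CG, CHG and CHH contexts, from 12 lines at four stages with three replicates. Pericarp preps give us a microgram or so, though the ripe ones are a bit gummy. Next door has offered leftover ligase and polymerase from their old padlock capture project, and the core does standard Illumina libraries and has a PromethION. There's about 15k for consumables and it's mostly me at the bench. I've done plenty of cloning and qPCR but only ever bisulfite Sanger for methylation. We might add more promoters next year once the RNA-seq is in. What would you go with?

I'd use enzymatic conversion (EM-seq) libraries with pooled hybridisation capture. It reads all three contexts, suits your input, and lets you recapture the same libraries with next year's promoters.

Your 144 samples allow about 100 each. That's tight but plausible, so get quotes first. Shear 100 to 200 ng to about 300 bp, index, pool 8 to 12 per capture and aim for 100-fold deduplicated coverage. Ask for baits against both converted strands that allow for non-CG methylation, and have repeats screened, since tomato promoters often contain transposons.

Clean the gummy preps with high-salt CTAB, and use a sorbitol prewash for new extractions. Spike in unmethylated lambda and include baits for it, because incomplete conversion looks like CHH methylation. Pilot eight samples, including ripe ones, against a locus you can check by bisulfite Sanger.

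I'd decline the enzymes. Padlocks are cheap per sample, but you'd need hundreds of probes and rounds of rebalancing, and plant methylation makes the arms hard to design.

If the quotes are too high, pooled bisulfite amplicons are the fallback, though I'd cut to about 15 promoters, at three or four amplicons each. PromethION adaptive sampling is better if transposon insertions or haplotypes matter, but for 144 samples it would strain both the budget and your DNA, so keep it for a subset.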